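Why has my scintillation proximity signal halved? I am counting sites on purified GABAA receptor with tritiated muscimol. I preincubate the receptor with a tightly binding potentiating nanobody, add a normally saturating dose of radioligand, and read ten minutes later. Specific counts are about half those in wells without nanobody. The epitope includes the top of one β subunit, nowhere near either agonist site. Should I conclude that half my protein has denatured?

Test the mixing order before blaming the protein. A potentiator added first may shut the contacted subunit's empty pocket from a distance. Muscimol would then fill only the other site, giving half the counts from intact receptors. Evidence for this mechanism is thin, so prepare matched wells with muscimol first and with nanobody first, keeping final concentrations and muscimol exposure equal. Full counts only with muscimol first support blocked entry, as does a slow rise in the nanobody-first wells. If both stay low, investigate competition, negative cooperativity or poor bead capture.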